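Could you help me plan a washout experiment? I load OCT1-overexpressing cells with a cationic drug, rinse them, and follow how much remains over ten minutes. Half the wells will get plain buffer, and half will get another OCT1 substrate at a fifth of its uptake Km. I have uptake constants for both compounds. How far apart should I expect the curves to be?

Allow for a large gap in either direction. S/(Km + S) gives 17% occupancy, suggesting slightly faster exchange, but that describes only the outer face. The second substrate can instead inhibit efflux, possibly from inside, and roughly double retention within two minutes, even if it fails to inhibit uptake.

That size rests on one pair, so measure yours. Preload for 60 minutes, wash twice, and sample both arms at 0, 0.5, 2, 5 and 10 minutes, alongside empty-vector cells. Divide treated content by buffer content. Ratios above one indicate slowed efflux.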